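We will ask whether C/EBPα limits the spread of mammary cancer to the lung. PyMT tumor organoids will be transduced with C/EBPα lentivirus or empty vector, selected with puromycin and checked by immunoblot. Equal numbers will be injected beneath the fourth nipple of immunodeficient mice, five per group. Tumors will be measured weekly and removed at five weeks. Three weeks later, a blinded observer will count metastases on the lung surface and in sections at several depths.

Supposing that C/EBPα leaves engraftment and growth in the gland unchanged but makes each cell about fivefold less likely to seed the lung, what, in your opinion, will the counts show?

Larger primary tumors tend to shed more cells, so lung counts partly reflect tumor size. To mislead here, however, size would have to differ systematically between groups, or by chance enough to rival a fivefold effect. With equal inocula, unchanged growth and removal on the same day, size variation should add scatter without favoring either group, and the weekly measurements would reveal an imbalance.

The C/EBPα mice should therefore have markedly fewer metastases, roughly a fifth of the control number, both on the surface and in sections. With five mice per group, the ratio will be imprecise and individual counts may overlap, but the reduction can fairly be attributed to poorer lung seeding.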